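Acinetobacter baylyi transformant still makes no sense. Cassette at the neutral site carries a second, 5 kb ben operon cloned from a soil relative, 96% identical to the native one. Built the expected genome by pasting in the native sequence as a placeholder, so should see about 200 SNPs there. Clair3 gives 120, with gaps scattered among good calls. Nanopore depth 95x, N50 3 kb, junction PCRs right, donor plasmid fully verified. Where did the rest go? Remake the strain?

Don't remake it yet. The missing SNPs are most likely in your reads and being lost in the analysis. Replace the placeholder with the verified donor sequence, keep the native operon in the reference, and remap with minimap2 using the map-ont preset. A correct strain should give essentially no variants and nearly uniform read support at both copies.

My first suspect is the combination of a long repeat and dense variants. The placeholder creates two identical 5 kb repeats, and at a 3 kb N50 many reads lie wholly inside one and can map to either. Those with mapping quality near zero are ignored, thinning out the middle, while any misplaced native reads that pass the filter dilute the donor alleles. With one SNP every 25 bases as well, Clair3 can silently drop true variants among good calls, even where total depth looks normal. Less likely, the donor operon really has recombined with the native one, as A. baylyi can readily do, and junction PCRs would miss that.

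To tell these apart, open a few missing sites in IGV and look for mixed bases, then use only reads anchored in unique sequence beside the inserted operon. Donor bases at good depth mean the analysis lost them, while very few anchored reads leave the site unresolved. Native bases across consecutive sites on well-anchored reads mean a real recombination tract. Check the native locus for donor bases while you're there. Medaka, with the model matching your basecaller, may also recover the calls, but confirm them on anchored reads.

If it's still unclear, amplify the whole insert with primers in the neutral-site flanks and sequence the product. Use a proofreading polymerase, generous extension and about 25 cycles to limit chimeras between the copies. Only a confirmed mosaic calls for another transformant, and I'd screen three or four sibling colonies before rebuilding. Freeze the good one early, since the two operons can still recombine during passage.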